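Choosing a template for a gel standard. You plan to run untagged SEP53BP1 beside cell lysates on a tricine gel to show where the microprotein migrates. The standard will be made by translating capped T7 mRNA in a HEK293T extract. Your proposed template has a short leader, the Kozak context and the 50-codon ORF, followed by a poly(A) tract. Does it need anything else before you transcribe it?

The template is suitable as designed. Minimal SEP53BP1 constructs cause trouble inside transfected HEK293T cells, where a plasmid with the ORF alone produces mRNA but no detectable protein. For that job, you would add the full V3 leader with both upstream AUGs changed to GCG.

Your standard will be made in an extract, and there the ranking is reversed. The bare ORF translates in cell-free reactions, and truncated leaders give much more protein in HEK293T extract than the full AUG-free native leader. Adding some 400 nucleotides would cost you a round of cloning and reduce your yield.

Linearize the template downstream of the poly(A) tract, prepare the capped RNA, and check that it is intact. Translate it alongside a reaction with no added RNA, so that you can distinguish the product from bands contributed by the extract. Use the product to mark migration only, since its abundance does not predict expression in cells. Keep the short leader and load the reaction next to your lysates.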